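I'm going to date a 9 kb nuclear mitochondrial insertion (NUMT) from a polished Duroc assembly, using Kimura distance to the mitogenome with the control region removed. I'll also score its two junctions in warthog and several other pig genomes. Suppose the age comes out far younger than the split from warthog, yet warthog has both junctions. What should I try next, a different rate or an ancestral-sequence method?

Both alternatives would reuse one reconstruction of a scarce sequence, made in the presence of a very plentiful near-copy. In that setting the finished sequence can take on the near-copy's bases, probably during assembly or polishing, and no later calculation can recover what was lost.

Your scarce sequence is the NUMT, and the plentiful one is real mitochondrial DNA. Replacement would shorten the Kimura distance. It would also add modern bases at the sites that the ancestral method counts, so both methods could agree on a falsely recent date. The junctions would look normal throughout.

Go back to the sequence first. An old pig NUMT that is about 90% identical to the mitogenome can read 98% in a particular assembly, enough to make it roughly five times too young. Extract the whole interior from the genomes in which you scored junctions, and align every copy to one mitogenome. If Duroc is several points above the rest, especially the other pigs, rebuild its copy from flank-anchored long reads or amplicons. Date that sequence once it is corroborated, and check whether the estimate now predates the warthog split.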